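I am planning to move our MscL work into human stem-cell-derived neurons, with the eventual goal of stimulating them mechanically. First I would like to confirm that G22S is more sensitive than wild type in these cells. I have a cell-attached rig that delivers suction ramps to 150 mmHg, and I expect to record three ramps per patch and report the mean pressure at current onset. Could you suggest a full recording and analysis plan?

Build the plan around the shape of each response. In cultured rat cortical neurons, MscL produces both flurries of small currents, called partial responses, and larger, less noisy currents that stop sharply on release, called full responses. The two variants look nearly alike on partial threshold, yet G22S reaches a full response with about 50 mmHg less suction. A mean over all onsets can therefore make a sensitized channel look ordinary. Whether human neurons do this is an open question, so begin by finding out.

1. Run about ten identical ramps on a few patches of each variant. Plot waveform and threshold for every cycle. Keep the late sweeps, because there are informal indications that partial responses often give way to full ones.

2. Set the protocol from those plots. Your three ramps are enough if responses are full and steady from the outset. If thresholds keep moving, compare matching cycle numbers and check excised patches. If the variants separate only in late, stable full responses, use those. About ten standardized cycles beforehand is a reasonable first try, though that number has not been validated.

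3. Have someone who does not know the variant label each response as partial or full.

4. Calculate one full threshold per cell and compare the groups on it. This is the step that matters most. Book extra recordings, because some cells may give no full response, and report how many do not.

5. Measure excised patches too. In the rat cells, excised G22S opens near 70 mmHg, within about 10 mmHg of its cell-attached full threshold. The equivalent match for wild type remains unconfirmed.

Your stimulation goal needs its own comparison. With either variant in rat neurons, action potentials occur only alongside partial currents under about 50 pA, so a lower full threshold does not promise easier firing. Judge sensitivity from full responses, and select the construct for stimulation from partial responses and recorded spikes.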